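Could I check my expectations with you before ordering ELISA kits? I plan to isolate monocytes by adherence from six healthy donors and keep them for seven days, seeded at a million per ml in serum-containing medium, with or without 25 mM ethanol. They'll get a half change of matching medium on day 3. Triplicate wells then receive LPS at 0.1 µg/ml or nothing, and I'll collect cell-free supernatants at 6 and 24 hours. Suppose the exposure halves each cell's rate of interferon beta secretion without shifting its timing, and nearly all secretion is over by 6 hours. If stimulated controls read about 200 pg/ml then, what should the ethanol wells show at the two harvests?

Your ELISA measures what has accumulated in the medium, so halving the secretion rate over the same period halves the concentration. Once secretion stops, the ethanol wells have no way to catch up, and the interferon already released stays there unless it is consumed or degraded.

If you ended up misled despite good standards and quiet unstimulated wells, I would first work back to the number of cells present on day 7, which neither control reveals. Could ethanol have killed them? It would have to remove about half to mimic your effect, or to turn a true halving into a reading near 50 pg/ml. But 25 mM is about 0.12% by weight per volume, a level reached in drinkers' blood and generally well tolerated by monocytes. Ordinary attrition during the week should affect both arms. Even a 10% extra loss would only move 100 to 90 pg/ml, so I don't expect killing to change the answer.

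Those controls also can't see ethanol evaporating between feeds, which can be substantial in unprotected plates. A chamber with an ethanol reservoir is worthwhile if you want to describe the dose as a sustained 25 mM. However, you have supposed that the exposure as delivered halves secretion, so this doesn't alter the prediction.

Finally, some interferon may be taken up or lose immunoreactivity between harvests. That would lower both arms by a similar fraction, and there is no good reason to expect a difference in clearance large enough to erase a twofold gap.

You should expect about 100 pg/ml in the ethanol wells at 6 hours and about 100 pg/ml again at 24, against roughly 200 in controls, with both perhaps somewhat lower at the later harvest. This assumes you don't replace the medium at 6 hours. Choose a kit that quantifies comfortably down to roughly 20 pg/ml to cover weaker donors.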